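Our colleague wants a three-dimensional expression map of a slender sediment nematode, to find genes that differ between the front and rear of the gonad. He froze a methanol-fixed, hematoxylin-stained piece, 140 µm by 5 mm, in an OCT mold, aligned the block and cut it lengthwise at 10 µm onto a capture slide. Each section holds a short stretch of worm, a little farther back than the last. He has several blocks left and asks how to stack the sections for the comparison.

The sectioning needs attention before the stacking. A profile that migrates along the body means that the worm lay tilted inside the block, however well its face was aligned. Front and rear therefore landed in different sections, and variation in RNA capture between sections could pass for regional expression. Over 5 mm, just 1.6° uses up the entire 140 µm diameter.

For the remaining pieces, he should let the blade make the supporting surface:

1. Cut a bed of plain frozen OCT flat on the chuck, then lock the head angle and mark the rotation.
2. Free a piece while keeping it cold. Remove the old OCT, since lumps underneath would tilt it again.
3. Rest its entire length on the bed, cover it with chilled OCT and freeze it at once.
4. Retract the head, reseat the chuck at the mark, equilibrate and cut.

He should build the map from series in which both ends emerge within a few sections. RNA preservation has had little testing, so he should first compare integrity numbers from transferred and untouched spares.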